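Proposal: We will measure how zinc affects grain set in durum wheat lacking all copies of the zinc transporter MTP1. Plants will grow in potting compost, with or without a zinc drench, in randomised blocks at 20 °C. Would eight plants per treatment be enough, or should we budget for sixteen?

Review: Your control is defined by adding nothing, yet a control that is exposed anyway conceals a treatment's effect. Human UDP-glucose dehydrogenase made in bacteria, for example, arrives carrying an inhibitor, so the "uninhibited" enzyme is already restrained. Your compost brings zinc, and if both groups are barren, no replication will reveal its importance.

Bread wheat without MTP1 can be wholly male- and female-sterile in plain compost, and sets no selfed seed even at half that zinc. In durum this is only a suspicion, so pilot it first. Compare compost with the conditions that rescue bread wheat: seedling roots washed clean, equal parts sand and perlite, and feed containing 0.005 µM zinc. Include wild types. If only the restricted knockouts set grain, add your doses to that baseline, and then choose replicate numbers.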